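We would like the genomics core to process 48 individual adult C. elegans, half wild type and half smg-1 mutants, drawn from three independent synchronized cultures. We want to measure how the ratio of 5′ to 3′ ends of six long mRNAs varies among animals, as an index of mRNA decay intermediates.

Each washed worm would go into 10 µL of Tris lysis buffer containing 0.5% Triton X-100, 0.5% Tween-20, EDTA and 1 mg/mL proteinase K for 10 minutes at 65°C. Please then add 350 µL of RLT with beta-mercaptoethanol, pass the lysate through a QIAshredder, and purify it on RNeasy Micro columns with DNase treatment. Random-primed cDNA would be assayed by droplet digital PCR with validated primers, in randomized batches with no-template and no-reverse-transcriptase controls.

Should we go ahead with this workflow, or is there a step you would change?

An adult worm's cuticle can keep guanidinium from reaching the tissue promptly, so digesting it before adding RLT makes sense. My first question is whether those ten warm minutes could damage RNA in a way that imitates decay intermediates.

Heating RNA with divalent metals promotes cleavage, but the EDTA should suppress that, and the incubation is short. The worm's own RNases are harder to rule out. Many work without metals, these mild detergents will not denature them, and digestion by proteinase K is gradual. They could therefore reach the RNA well before guanidinium does, and adding RLT afterward cannot repair anything.

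That matters especially here, because broken transcripts are your signal. Extensive cutting could remove the 5′ and 3′ targets unequally even with random priming, and differences in how fast each worm lyses could pass for differences among animals or blur the smg-1 effect. Randomized batches would not remove that damage, and the amount of RNA recovered might look normal.

The cuticle does need opening, but force can do that with the denaturant already present. I would replace the warm incubation and QIAshredder with immediate bead milling of each washed worm in RLT plus beta-mercaptoethanol, keeping the purification and assays as written. First mill a few pools of spare adults and confirm good recovery and sharp ribosomal peaks. If those look right, process the 48 the same way.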